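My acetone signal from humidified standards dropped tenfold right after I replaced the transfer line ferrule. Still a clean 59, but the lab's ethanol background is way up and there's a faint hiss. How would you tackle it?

The new ferrule is almost certainly leaking, so I'd remake that joint first. The inlet is pulling in room air, which dilutes your standard and brings the ethanol with it. A clean 59 suggests the ionisation itself is fine.

Turn off the plasma voltage, let the fitting cool and take it apart. Check that the ferrule matches the tubing and fitting, faces the right way and includes both pieces if it is a two-part design. Recut a scored tube end square, push it fully home and tighten a fresh ferrule to the maker's specification. That is typically a quarter to half a turn past finger-tight for graphite types, or one and a quarter turns for new quarter-inch metal compression fittings.

Then rerun the standard. The hiss should be gone, with acetone and ethanol back near their old levels. If not, hold an isopropanol-dampened swab near each cool joint and watch for a jump at 43 or 61. Avoid soap solution, which would be sucked inside.

If the leak persists, replace the union and inspect the tubing for a crack. If it seals but acetone stays low, compare the flow at both ends of the line in case the tube is crushed.

Recheck tightness after the first heat cycle, since polymer ferrules loosen, and repeat any calibration made since the swap.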